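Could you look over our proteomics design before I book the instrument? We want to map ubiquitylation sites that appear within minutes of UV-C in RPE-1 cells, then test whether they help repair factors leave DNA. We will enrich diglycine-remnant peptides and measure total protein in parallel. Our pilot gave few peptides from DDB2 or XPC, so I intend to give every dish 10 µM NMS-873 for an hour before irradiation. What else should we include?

Take the pretreatment out of your main experiment. Blocking p97 can strongly suppress a ubiquitylation burst, just as MG132 can, probably because ubiquitin becomes tied up in older conjugates before you irradiate. That loss can exceed anything you trap, even while repair factors pile up on chromatin.

1. Run a short drug-free time course that includes 15 minutes after 30 J/m² UV-C. Use denaturing lysis and nuclease digestion to recover DNA-bound proteins.
2. If you still need the inhibitor, compare vehicle, pretreatment, and addition at or after irradiation. Late dosing is untested, so keep it only if it outperforms vehicle.
3. Give each arm an unirradiated partner. Divide each site's intensity by its protein's abundance, then by the same ratio in unirradiated vehicle cells.
4. Inspect both DDB2 and XPC, and blot an aliquot for free ubiquitin. Losing both responses would favor a general shortage.

For function, rescue knockout cells with either wild-type protein or a ubiquitylation-deficient version, and compare residence at damage. For DDB2, delete the first 40 residues. Verify that the mutant assembles its ligase and still supports XPC modification. Then treat the mutant cells with NMS-873 and measure XPC and TFIIH recruitment to reveal drug effects that do not depend on DDB2's own ubiquitylation. A plain knockout cannot separate these, since it also loses XPC ubiquitylation.

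Experience differs between labs, so let your pilot decide. The evidence covers two UV-responsive proteins in whole-cell material after an hour of drug, and depletion is an inference. Briefer dosing, later sampling or purified chromatin could behave differently. Sites on continuously ubiquitylated proteins may well increase, so judge the arms by their UV-induced signal rather than by total site counts.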